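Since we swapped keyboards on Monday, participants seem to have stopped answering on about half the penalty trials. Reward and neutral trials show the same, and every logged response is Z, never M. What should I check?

Most likely the M key on the new keyboard isn't reaching your experiment as "m". If M is correct on half the trials, those responses would all be logged as timeouts in every condition, which is just what you see. Your participants are probably still answering.

Open a text editor on the testing computer and press M. If nothing appears, the key is faulty or has been disabled, so replace the keyboard. If another character appears, check the operating system's input language and any remapping software, since the printed keys may not match the active layout. If you use stickers, check that they are on the right keys.

If M types normally, run the task with the allowed-keys restriction removed and print every key event. Compare the name or code that M produces with what the script expects, including its case, and update both the allowed keys and the correct-answer mapping. The quickest fallback is to plug the old keyboard back in. Before the next participant, run about 20 trials yourself and confirm that both keys appear in the saved file with the right accuracy, response times and feedback.

Set aside all sessions since the swap, and check that the last file before Monday contains both responses. The missing presses are unrecoverable unless a raw key log caught them. I wouldn't rescue the Z trials either, because people were presumably penalized or denied rewards for correct answers, which changes what they learned. Record these as equipment failures, replace them with new participants, and make up any earnings they lost.

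It's also worth adding a start screen that requires each response key to be pressed before the task will continue, which catches this fault in seconds.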